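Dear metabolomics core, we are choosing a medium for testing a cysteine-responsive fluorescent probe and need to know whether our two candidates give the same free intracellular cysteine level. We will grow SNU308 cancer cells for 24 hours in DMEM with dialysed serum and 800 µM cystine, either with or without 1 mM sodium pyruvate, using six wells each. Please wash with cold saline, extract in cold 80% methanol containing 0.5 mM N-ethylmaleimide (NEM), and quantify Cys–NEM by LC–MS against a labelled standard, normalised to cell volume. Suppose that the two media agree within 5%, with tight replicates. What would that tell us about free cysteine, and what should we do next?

Dialysed serum limits stray small molecules, and both media contain the same cystine. At 800 µM, carryover deserves a thought, but the saline wash removes most of it, and NEM does not label a disulfide. Normalising to volume handles differences in growth, while the labelled standard corrects for ion suppression. Is there enough NEM? Half a millilitre would supply 250 nmol, against a few tens of nanomoles of thiol in a million cells, so an ordinary extraction should have an excess.

Pyruvate is there as a nutrient, but it is also a reactive ketone. It condenses reversibly with cysteine to form a hemithioketal and then a thiazolidine, 2-methylthiazolidine-2,4-dicarboxylic acid. With abundant cystine feeding the cells and 1 mM pyruvate outside, an appreciable share of their cysteine could be held that way, and that share would depend on precisely the ingredient being varied.

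NEM, meanwhile, does more than protect against oxidation. By removing free thiol irreversibly, it pulls reversible adducts towards dissociation. Cysteine that was bound in the cell could therefore be counted as Cys–NEM. Cold slows ring opening, but I cannot assume it prevents release throughout extraction, storage and waiting in the autosampler. A labelled standard would not reveal where the cysteine came from.

So 100 units of free cysteine in one medium could match 60 free plus 40 released in the other, with beautifully tight replicates. A probe responding to the free pool might then behave differently in the two. To separate these cases I need to see the adduct itself, in an extract where NEM has not consumed it. Labelled pyruvate added at extraction would expose adduct formed after lysis.

I would read agreement as equal NEM-recoverable cysteine, with equal free cysteine still unproven. Before choosing a medium, quantify the thiazolidine promptly in parallel cold, NEM-free extracts from both conditions, spiked with labelled pyruvate to track formation during handling. Call the media equivalent only if their adduct difference is negligible beside Cys–NEM. Release by NEM is a credible risk, though I cannot predict its size.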